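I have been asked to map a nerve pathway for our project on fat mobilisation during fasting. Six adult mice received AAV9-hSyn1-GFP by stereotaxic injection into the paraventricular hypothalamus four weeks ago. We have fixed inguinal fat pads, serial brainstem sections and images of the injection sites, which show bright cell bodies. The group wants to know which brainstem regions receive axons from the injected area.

Fat and hSyn1 in one project make me pause. When AAV9 is given systemically to label nerves in mouse inguinal fat, this promoter can miss both tyrosine hydroxylase-positive and CGRP-positive axons, and anti-GFP does not recover them. For that job I would choose EF1α and check coverage by co-staining, particularly as experience varies between laboratories.

Here, though, the virus went straight into the hypothalamus, and the axons I am following stay in the brain. hSyn1 is well established for that use, and the bright cell bodies confirm expression. The fat pads contribute nothing to this measurement, so I will proceed with the existing material.

First I will align each injection site to an atlas and exclude misplaced injections. Then I will image matched brainstem levels at fixed settings, subtract background and measure the GFP-positive area fraction in each nucleus. I will look at high magnification for branching and boutons to help separate terminal fields from passing fibres. The map will show each mouse's projections beside the extent of its injection.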